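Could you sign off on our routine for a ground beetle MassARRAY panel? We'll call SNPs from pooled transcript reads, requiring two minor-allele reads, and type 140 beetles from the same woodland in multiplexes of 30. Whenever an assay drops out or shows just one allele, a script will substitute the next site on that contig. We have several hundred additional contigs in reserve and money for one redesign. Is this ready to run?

**Reply**

I'd examine the substitution rule, because it returns to the same source whatever went wrong. That makes sense when the measuring tool was at fault. When the tool works and the promised thing isn't there, the source itself becomes suspect, along with its other promises.

For you, a dropout probably means that a primer sits across an exon boundary or an unseen variant, and shifting along the contig should escape it. A single allele in 140 beetles points instead to the alignment. Just two poor reads, or two from a rare haplotype, could pass your filter at several positions. Your script may then spend the only redesign swapping one invariant site for another.

In EST panels from fish, monomorphism tends to repeat within a contig, while assay failure hardly does. Retrying a failed contig is about as productive as starting a new one, and around 1.5 times as productive as retrying a monomorphic one. That evidence is slim and comes from another platform, so for beetles it is a suspicion.

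Split the rule in two. After a dropout, allow a new site clear of the old primers. After a monomorphic result, take a reserve contig. To test the choice, include a modest batch of monomorphic retries, and compare assay success and the polymorphic fraction across all three groups, with binomial confidence intervals.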